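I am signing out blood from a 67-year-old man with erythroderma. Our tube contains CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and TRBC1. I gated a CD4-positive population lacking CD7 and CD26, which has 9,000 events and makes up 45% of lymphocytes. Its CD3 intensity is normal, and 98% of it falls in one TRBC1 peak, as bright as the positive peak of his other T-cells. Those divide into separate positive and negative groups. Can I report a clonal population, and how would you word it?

A hasty report would go wrong by turning evidence of clonality into a diagnosis of Sézary syndrome, which takes more information. Your reading of the stain itself is sound.

TRBC1 alone misleads when a dim subset is taken for a clone, particularly if the gate was drawn around the dim events. Such subsets can be staining artefacts in benign blood. Your cells are as bright as the internal positive population, and you selected them by CD7 and CD26 loss. That concern does not apply, so proceed with the tube you have.

1. Confirm that the gate contains single, intact lymphocytes and excludes γδ cells, which this stain cannot assess.
2. Keep the gate defined by CD3, CD4, CD7 and CD26. Your 9,000 events comfortably exceed the minimum of 200.
3. Place the TRBC1 boundary in the gap between the negative and positive background T-cells. Their clear separation shows that the stain worked.
4. Compare the positive fraction with your locally verified cutoff. The usual criterion is more than 85% of one isoform, and 98% clearly meets it. Because surface CD3 and TRBC1 are both well expressed, you need neither cytoplasmic staining nor a TRBC2 reagent for this call.
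5. Multiply his absolute lymphocyte count by 0.45 to obtain the absolute count of abnormal cells.
6. Write: "An abnormal CD4-positive, CD7-negative, CD26-negative T-cell population comprises 45% of lymphocytes and is TRBC1-restricted, supporting clonality."

Add a comment that, in a patient with erythroderma, the size and phenotype of this population raise concern for blood involvement by a cutaneous T-cell lymphoma. Final classification should bring together the absolute count, skin histology, clinical findings and any molecular studies required for staging. You can release the flow report now.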